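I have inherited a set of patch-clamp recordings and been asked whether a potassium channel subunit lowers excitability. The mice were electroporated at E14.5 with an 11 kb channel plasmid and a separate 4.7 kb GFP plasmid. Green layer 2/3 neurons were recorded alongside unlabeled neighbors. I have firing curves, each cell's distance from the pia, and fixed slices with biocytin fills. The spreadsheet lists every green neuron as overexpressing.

Before averaging anything, I need to know whether green really means channel-positive. My first instinct is that the bigger plasmid dilutes away and is missing from the youngest, uppermost neurons. But the bias runs the other way. Small DNA probably moves farther through the embryonic wall and catches older cells on their way out. Large DNA mostly enters ventricular surface cells, whose later offspring finish on top. My deeper green cells may therefore carry GFP alone, and pooling them would shrink any real effect.

I will stain the filled cells for the subunit and compare confirmed overexpressers with unlabeled neighbors at similar depths, summarizing by animal. I cannot substitute a depth cutoff, because the expected shift is only a few tens of micrometers, less than either population's spread.

For new litters, the main fix is an approximately 11 kb reporter, with supercoiling matched to the channel plasmid on an uncut gel. This bias has been measured in few animals, so I will first check that two fluorescent plasmids of that length label the same cells.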